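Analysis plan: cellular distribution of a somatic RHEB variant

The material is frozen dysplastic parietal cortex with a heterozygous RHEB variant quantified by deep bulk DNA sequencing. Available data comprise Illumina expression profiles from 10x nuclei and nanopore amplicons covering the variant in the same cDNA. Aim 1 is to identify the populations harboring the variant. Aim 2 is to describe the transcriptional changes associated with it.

Because barcode matching with consensus calling can inflate mutant counts, we will genotype twice. Permissive calls will require a retained cell barcode. Strict calls will additionally require each UMI to appear with that barcode in Illumina reads assigned to RHEB. Mutant fractions will be checked against an expectation of roughly one to two times the bulk allele fraction.

Aim 1 will rely exclusively on strict calls. Aim 2 will use permissive calls for power, only within populations established by Aim 1, with effect directions verified in strict calls. Since microglial carriage is contested, strict mutant microglia will prompt DNA testing before exclusion.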